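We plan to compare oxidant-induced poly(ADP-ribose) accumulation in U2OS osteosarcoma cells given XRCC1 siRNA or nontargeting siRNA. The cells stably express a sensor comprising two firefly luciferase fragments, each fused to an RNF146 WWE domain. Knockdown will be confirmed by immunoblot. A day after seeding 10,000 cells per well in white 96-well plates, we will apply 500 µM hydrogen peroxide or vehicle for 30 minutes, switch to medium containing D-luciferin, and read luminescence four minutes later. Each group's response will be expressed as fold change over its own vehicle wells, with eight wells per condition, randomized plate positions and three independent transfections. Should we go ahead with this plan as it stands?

Your replication and randomization should handle well and position effects, and normalizing to each group's vehicle wells removes most differences in cell number or sensor expression. XRCC1 loss could raise basal PAR and so reduce the fold change, but the vehicle readings you already collect will help you spot that.

The normalization cannot remove something that happens only after peroxide and differs between groups. Assuming 100 µL per well, you are supplying 50 nmol of peroxide, or about 5 pmol per seeded cell, against a glutathione pool of perhaps 10 fmol. Cells will clear some of it enzymatically, but this is a strong challenge. At such doses, PARP1 can consume much of the cellular NAD⁺ within 15–30 minutes, and ATP can fall severalfold as glycolysis is inhibited. Four minutes in fresh medium is too short to count on either pool recovering.

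That matters because the reassembled luciferase needs ATP to produce light. Resting millimolar ATP gives some headroom, so a modest fall would be tolerated, but a fall to a few hundred micromolar could cut the output substantially. Direct oxidation of the enzyme should be similar in both groups, whereas ATP loss may well differ, since XRCC1 deficiency prolongs strand breaks and PARP1 activation. The cells making the most PAR could therefore be the least able to report it. If knockdown doubled PAR while halving the light per assembled sensor, you would see no difference, and all three transfections could agree. I cannot tell how far ATP will fall in your cells, but the plausible bias is as large as the effect you want.

I would not run it unchanged, because there is a real risk of masking or even reversing the XRCC1 effect. First put cells expressing intact firefly luciferase through the same siRNA and peroxide treatments, including shorter and milder exposures. Then run the comparison under a condition that preserves their light output in both groups.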